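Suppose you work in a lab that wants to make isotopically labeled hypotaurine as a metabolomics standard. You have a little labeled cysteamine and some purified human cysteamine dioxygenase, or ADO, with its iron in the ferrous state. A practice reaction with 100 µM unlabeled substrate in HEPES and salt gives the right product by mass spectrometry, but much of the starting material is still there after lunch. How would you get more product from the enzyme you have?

Most of you would add albumin to protect the protein, or perhaps try a crowding agent. With mouse ADO, however, bovine serum albumin, sucrose and PEG-200 all inhibit. What helps that enzyme is glycerol, and it takes a great deal. At 55%, expect roughly seven times the rate at low substrate, and two to three times at saturation. Glycerol seems to sit near the iron and shift cysteamine from holding on by its thiolate alone to a productive grip with both thiolate and amine.

Now, your enzyme is human. The evidence is slim and comes from the mouse protein, so begin with a pilot.

First, set up three 1 mL reactions containing 0, 500 and 688 µL of 80% glycerol. Those give you 0, 40 and 55% by volume. Give each 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M sodium chloride, then add water, leaving space for enzyme and substrate. Any glycerol in your protein stock counts toward the total. Leave out reductants and chelators until you have tested them.

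Second, mix well and equilibrate with air at 25 °C. Keep the aeration going gently, because oxygen enters thick solutions slowly.

Third, add equal amounts of ferrous enzyme and start with fresh cysteamine. Run each mixture without enzyme too.

Fourth, measure initial rates of hypotaurine formation, since oxygen can be consumed without making product. Glycerol changes ionization, so dilute the samples and make standards for each glycerol level.

Finally, keep the best condition and work out your incubation. Well below KM, the half-life is 0.693 divided by the product of kcat/KM and enzyme concentration. That product is just your initial rate divided by the starting substrate concentration. Five half-lives predicts about 97% conversion. Confirm it, and check that your cleanup removes glycerol, before committing the labeled material.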